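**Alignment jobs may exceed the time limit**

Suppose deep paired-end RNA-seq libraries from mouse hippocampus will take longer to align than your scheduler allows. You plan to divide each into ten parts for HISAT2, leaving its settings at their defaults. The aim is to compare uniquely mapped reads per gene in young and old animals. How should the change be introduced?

The usual approach is to merge the parts and approve the change if the overall mapping percentage holds steady. Its flaw is that a read counts as mapped whether it has one placement or several, and dividing the input moves reads between those categories.

This is established in deeply sequenced human RNA, with HISAT2 2.1.0 and reads near 100 bases. There, roughly 8–32 parts of paired-end data give up to about 10% fewer secondary alignments and 1–2% more unique reads, while the mapping percentage gains under a tenth of a point. How far mouse alignments or gene counts shift has to be found locally.

**Find out whether it matters.** Select a representative library and make three alignments: undivided, undivided again, and in ten parts. Change nothing else, including the release, index, options and number of threads in each process. Tabulate unique reads, secondary alignments and read positions. Then generate gene counts from each, and give these the most weight because they drive the age comparison.

**Read the outcome.** The undivided pair sets the level of run-to-run variation. If the divided output stays within that level, or its departures are too slight to affect your conclusions, divide similar libraries freely. A bigger departure reveals neither the cause nor the more accurate alignment, so do not favour an output for having more unique reads.

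**If the departure matters.** One possible fix, still awaiting validation, is to disable junction learning with `--no-temp-splicesite` and supply an identical set of trusted mouse junctions to all runs. Make the three alignments again and compare them as before. Also set their spliced reads beside those of the default undivided run, as agreement can conceal a shared loss of unlisted junctions.

If a consequential difference survives or necessary junctions go missing, request more time and run undivided libraries with default settings.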